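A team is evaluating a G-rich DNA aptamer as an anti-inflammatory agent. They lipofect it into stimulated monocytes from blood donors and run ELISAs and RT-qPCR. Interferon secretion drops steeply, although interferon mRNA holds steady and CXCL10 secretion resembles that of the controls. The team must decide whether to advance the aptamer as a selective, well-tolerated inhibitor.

**Does the CXCL10 result support that description?**

It does not. Transfected G-rich DNA can shut down translation and reduce viability while CXCL10 escapes. A broadly harmful molecule can therefore look selective.

**What should the team measure before deciding?**

They should measure viability and translation, using untreated cells and a stimulated, equal-mass control with thymines replacing terminal guanines. At about eight hours, they add 100 µg/ml cycloheximide and resolve cytosolic lysates on 10–50% sucrose. Shrinking polysome peaks at 254 nm reveal global shutdown. They then spike about four fractions with equal foreign RNA before extraction and RT-qPCR. A transcript's share in each fraction is 2^(Ct_spike − Ct_target) divided by the sum over all fractions. Escape appears as heavier CXCL10 alongside lighter IFNB1.

**Can they assume that their aptamer acts this way?**

They cannot, because direct translation evidence comes from THP-1 cells given ODN2216-like DNA. Primary monocytes match in secretion and mRNA patterns, so the team must test translation in its own cells. A normal result would point toward secretion, protein stability or assay interference.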